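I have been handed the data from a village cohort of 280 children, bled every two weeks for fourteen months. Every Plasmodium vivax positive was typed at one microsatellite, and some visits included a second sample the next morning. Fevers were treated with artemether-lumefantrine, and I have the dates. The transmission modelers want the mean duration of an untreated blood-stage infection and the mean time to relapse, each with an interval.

Ordinarily I would fit hidden infection histories and hand over the posterior means, but both would probably be too short. A relapse can carry the same allele as the earlier infection, so one 90-day infection can pass for three 30-day episodes, and the model tends to prefer the split. A narrow interval or an informative prior will not rule that out.

I still need the fit. It will have an acquisition rate for each genotype, a per-sample detection probability, relapse and liver-clearance rates, and Weibull durations with mean d, shape k and scale d/Γ(1+1/k). I will sample infection and clearance times jointly with these parameters by MCMC, allowing for treatment and prophylaxis. The next-morning samples will set the detectability prior, with 0.5 as a rough starting value.

Most of my effort belongs in simulation. I will reproduce our visit schedule across a grid of durations, shapes, detectabilities and relapse rates, including durations several times my estimate. Then I will refit with unchanged priors and plot estimated against true values. Every true duration that returns something like my estimate remains plausible. The bias is known from one model family with constant relapse rates and detectability, so I need this check and cannot just apply a multiplier.

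I will also count runs of consecutive positives and refit without relapses. Mostly isolated positives and a similarly short estimate would support brief infections, although missed detections break up runs too. Dropping alternate visits will show how much the schedule matters.

Unless the simulations recover long durations, the modelers will get a probable lower bound on the mean duration detectable by genotyping. I will tell them that the truth may lie well above the upper credible limit, that relapses are probably less frequent than fitted, and that individual recurrences can only be classified probabilistically.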